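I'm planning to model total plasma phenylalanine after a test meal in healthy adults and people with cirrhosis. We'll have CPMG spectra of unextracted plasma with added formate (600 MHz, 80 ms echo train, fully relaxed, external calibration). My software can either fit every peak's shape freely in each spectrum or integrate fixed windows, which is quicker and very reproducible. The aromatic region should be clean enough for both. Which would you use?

Either can give you an area, but you're comparing areas across samples with different amounts of large molecules, after a sequence designed to suppress whatever moves slowly. A small molecule that makes fleeting visits to a large one gets partly suppressed too. The accelerated decay responsible also spreads out its line, so shape holds information that area lacks.

Phenylalanine can read up to a third low in plasma, and albumin is often reduced in cirrhosis. Your healthy group may therefore lose more signal, and the model would attribute that difference to metabolism. Window integrals give you no way to tell.

Go with the fits, because the widths let you estimate the totals. Deconvolve the multiplet, inspect the result, and export the full width at half maximum of one resolved line, along with that of formate, a non-binder that tracks your shims. Get the same widths from a well-shimmed protein-free standard with matched buffer, temperature and apodization. It's fine to run that afterwards. Working in Hz, calculate:

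Shim = sample formate width − standard formate width

Broadening = sample phenylalanine width − Shim − standard phenylalanine width

Total = Visible × (0.567 × Broadening + 0.9984)

Those constants were determined empirically at your field and echo time. Don't put a T₂ correction on top, as the loss is already counted. Give every time point from every person its own factor before fitting the curves.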